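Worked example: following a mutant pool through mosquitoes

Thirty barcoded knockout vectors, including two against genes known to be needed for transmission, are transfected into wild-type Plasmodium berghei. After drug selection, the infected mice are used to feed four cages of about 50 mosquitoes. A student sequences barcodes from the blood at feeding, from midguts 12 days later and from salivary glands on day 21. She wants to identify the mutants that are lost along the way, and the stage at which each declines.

Extra care is needed when a pool is built in a female-only line, because the shared sterility mutation may also act after fertilization. In crosses to Δnek4 males, a Δmap2 barcode can slip from 50% in blood to a lower, unsteady share in mosquitoes. Such screens call for checking that share at every stage and favoring Δhap2.

This pool was made in wild-type parasites. There is no background mutation or second barcode, so the 50% benchmark does not apply and the ordinary analysis is correct.

Divide each mutant's reads by the total barcode reads in its sample. Divide the midgut and gland frequencies by the frequency in the blood fed to that cage, take log2, and look for consistent decreases across cages. Confirm that the two controls decline, and be wary of mutants starting under about 1%.

Midgut counts measure DNA, so a mutant that replicates without forming sporozoites drops only in the glands. Mating between different mutants can supply an intact allele and hide a defect. Verify hits with clonal knockouts.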